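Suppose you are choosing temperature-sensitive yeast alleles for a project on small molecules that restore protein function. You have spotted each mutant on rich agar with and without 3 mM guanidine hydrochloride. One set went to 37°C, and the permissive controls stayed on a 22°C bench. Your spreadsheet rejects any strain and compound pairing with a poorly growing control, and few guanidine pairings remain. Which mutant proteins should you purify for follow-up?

Put the rejected pairings back and read their 37°C plates before you choose any protein. Your filter assumes that a dose harmful on the bench is harmful everywhere. Yet 3 mM guanidine, which yeast barely notices at 30°C and can tolerate at 37°C, may prevent even wild-type colonies at 22°C. You could be throwing away real rescues.

So ask whether each mutant grows better at 37°C with the compound than without it. Repeat the positives, and draw your purification shortlist from those.

Then repair the control. Use an incubator at 30°C, or the warmest temperature your mutants permit, and test a series from zero to 3 mM with wild type alongside. Use serial dilutions, because streaks can hide the inhibition. You have to test this yourselves, as the limited plate evidence gives us no temperature cutoff.

Finally, resist concluding that the mutants which struggled on the bench depend on Hsp104, guanidine's familiar target. For that claim, deleting HSP104 must reproduce the defect with no drug present.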